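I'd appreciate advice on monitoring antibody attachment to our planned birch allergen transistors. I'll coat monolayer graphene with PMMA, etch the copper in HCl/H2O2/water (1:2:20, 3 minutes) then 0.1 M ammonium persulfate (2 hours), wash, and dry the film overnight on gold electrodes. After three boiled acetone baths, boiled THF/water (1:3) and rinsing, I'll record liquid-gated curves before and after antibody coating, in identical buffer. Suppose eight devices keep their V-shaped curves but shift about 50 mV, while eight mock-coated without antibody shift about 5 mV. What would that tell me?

That would be good evidence that antibody has attached to the graphene and that the transistors still work. The roughly 45 mV excess over the mock treatment is the shift attributable to the antibody coating, provided the device-to-device scatter is well below that.

Protein at the surface changes the local charge and doping, which moves the current minimum along the gate-voltage axis. Using identical buffer excludes pH and ionic strength as explanations, and the mock devices show that handling and drift contribute only about 5 mV.

Could the etchants and hot solvents have damaged the lattice enough to mislead you? They may leave some defects or doping, but all of that happens before the baseline curve, and both groups share it. Damage severe enough to prevent sensing would flatten or destroy the V shape, which your devices retain.

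You can use the before-and-after shift as your routine attachment check, recording its direction, mean and spread for each batch. Then proceed to blocking and an allergen dilution series to measure the binding response.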